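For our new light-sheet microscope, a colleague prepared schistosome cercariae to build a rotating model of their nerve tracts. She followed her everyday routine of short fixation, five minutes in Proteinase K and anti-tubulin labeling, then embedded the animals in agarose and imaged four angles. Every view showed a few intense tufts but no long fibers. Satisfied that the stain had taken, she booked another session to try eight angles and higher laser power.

That session would be better spent on new specimens. The tufts are almost certainly flame cell cilia, which remain bright after protease and so cannot vouch for the nerves. Neural tubulin labeling often disappears after even this short a digestion. If the epitopes have been lost, no viewing angle, laser setting or extra permeabilization will recover them.

She should omit Proteinase K and use conditions that also permit synapsin staining as a second view of the nerves. That means 2 hours in 4% formaldehyde, a rinse in PBS with 0.3% Triton X-100, and 20 minutes in 1% SDS in PBS. She can then rinse, block, stain and embed as before. The synapsin reagent known to suit this preparation is the monoclonal raised against the Drosophila protein. Its staining is also harmed by protease.

How much signal digestion costs has not been measured, and tubulin antibodies vary. She should split one fixed batch, digest only half, and image both at identical settings, scoring nerve cords separately from cilia. Reconstruction can begin once the cords are continuous.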